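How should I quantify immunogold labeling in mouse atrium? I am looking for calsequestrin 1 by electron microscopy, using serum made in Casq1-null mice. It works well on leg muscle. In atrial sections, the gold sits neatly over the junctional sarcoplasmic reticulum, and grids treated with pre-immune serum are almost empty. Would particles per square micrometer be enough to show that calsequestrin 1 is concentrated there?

Measure both calsequestrins in atria from mice of your age and strain before counting any gold. Heart is rich in calsequestrin 2, which occupies the same compartment, so even electron microscopy cannot separate them by position. A Casq1-null mouse can make antibodies that recognize the paralog it retains, and pre-immune serum would miss them.

The target's approximate share of labeling is T/(T + rP), where T and P are target and paralog amounts and r is relative reactivity toward the paralog. With little target, nearly every particle could mark calsequestrin 2.

Blot 25 µg of atrial lysate beside fast skeletal muscle and 2–8 ng of each purified protein, adjusting the standards to bracket your signals. Identify the bands using each knockout in a muscle expressing both. Then label wild-type and both knockout atria identically, because blots cannot predict cross-reactivity on grids. Gold remaining in Casq1-null tissue is not your target.

If necessary, adsorb against calsequestrin 2 and revalidate. If calsequestrin 1 is undetectable, localize it in skeletal muscle instead. Until then, claim only that the serum labels junctional reticulum.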